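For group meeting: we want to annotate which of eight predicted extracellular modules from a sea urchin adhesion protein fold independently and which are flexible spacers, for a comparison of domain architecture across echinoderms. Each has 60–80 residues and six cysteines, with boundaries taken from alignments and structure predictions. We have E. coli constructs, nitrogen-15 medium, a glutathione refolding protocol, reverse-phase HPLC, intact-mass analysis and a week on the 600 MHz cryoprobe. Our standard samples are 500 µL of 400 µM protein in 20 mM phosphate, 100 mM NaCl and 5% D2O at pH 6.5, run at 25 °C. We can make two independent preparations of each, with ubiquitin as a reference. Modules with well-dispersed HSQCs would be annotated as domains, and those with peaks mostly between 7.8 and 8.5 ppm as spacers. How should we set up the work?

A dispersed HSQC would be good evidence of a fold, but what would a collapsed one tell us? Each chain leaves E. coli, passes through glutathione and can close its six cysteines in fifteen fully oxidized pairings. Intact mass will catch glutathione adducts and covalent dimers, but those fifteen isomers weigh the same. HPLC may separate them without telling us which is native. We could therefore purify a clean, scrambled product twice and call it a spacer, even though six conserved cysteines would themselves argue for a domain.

Before blaming the disulfides, could a correctly folded module give the same spectrum? An HSQC shows only residues that move quickly enough. If a module aggregates at 400 µM, its rigid core could broaden out of sight, leaving flexible ends and any unfolded minority as sharp central peaks. Denaturing HPLC and intact mass would normally miss that noncovalent association. We cannot tell whether it will happen, but it is cheap to test.

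We'll screen both preparations as planned and count backbone peaks against the number of residues minus prolines minus one. A large shortfall would suggest broadening, though overlap also lowers the count. Every collapsed sample will then be rerun overnight at about twentyfold dilution, adding a mild detergent such as CHAPS if peaks are still missing.

Modules whose dispersed peaks emerge will be annotated as probable domains prone to aggregation. A nearly complete set that stays sharp and clustered supports disorder, but we'll still need to examine disulfide pairing before calling that module a spacer.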